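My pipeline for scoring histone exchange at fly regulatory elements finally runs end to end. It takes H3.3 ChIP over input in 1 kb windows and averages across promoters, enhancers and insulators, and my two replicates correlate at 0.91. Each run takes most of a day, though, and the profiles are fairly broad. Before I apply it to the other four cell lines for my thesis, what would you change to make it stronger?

I'd change the resolution first. A 1 kb window spans about five nucleosomes, which probably explains your broad profiles.

1. Use 10 to 25 bp bins across 2 kb either side of each element, centered on start sites, accessibility summits or insulator motifs, with promoters oriented by strand. If profiles stay broad, check fragment length, which limits resolution.
2. Align and make bigWigs once, then run deepTools computeMatrix on those. That step should take minutes on several cores. Time each stage, and let Snakemake skip completed ones.
3. Separate insulators and enhancers within 1 kb of a promoter, and stratify promoters by expression, since transcription drives much of H3.3 deposition.
4. Add heatmaps and matched background regions, so that a few strong sites cannot carry an average.
5. Recalculate replicate agreement on per-element enrichment. Your 0.91 is encouraging, but correlations across large windows can reflect shared coverage biases.
6. Call the score H3.3 enrichment unless it comes from a pulse. H3.3 broadly tracks exchange, but at dCTCF-bound edges of H3K27me3 domains it can peak where turnover dips, so split insulators by bound protein and whether they sit at an edge. To claim exchange rates, add an induction time course or CATCH-IT in one line, and check each class against it, allowing for nucleosome occupancy.

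For the other four lines, use a separate input for each, because fly lines differ considerably in copy number. Keep one common element list and compare classes within each line first, since ChIP efficiency will vary. Test the changes on one chromosome arm, then freeze the settings.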